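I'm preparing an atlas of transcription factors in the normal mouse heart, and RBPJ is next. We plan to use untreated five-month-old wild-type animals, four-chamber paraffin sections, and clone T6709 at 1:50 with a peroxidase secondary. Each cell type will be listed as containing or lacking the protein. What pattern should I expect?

Listing a cell as lacking something assumes that your one detector responds to every state of it. Yet binding depends on a small patch of the molecule, which can be altered or covered while the molecule stays put. Some anti-peptide sera, for example, can lose sight of a protein on blots once it carries the fatty acid myristate, perhaps because that masks the neighbouring site.

For RBPJ, the relevant difference seems to be Notch activation, although nobody has established why it affects staining. Normal adult myocardium has little Notch activity, so you may see very few positive nuclei, and your atlas would list RBPJ as absent from cells that contain it.

T6709 appears to follow activation, and even your high concentration may leave these hearts almost blank. For a map of the protein itself, use a total-RBPJ antibody such as rabbit monoclonal D10A4 from Cell Signaling. Heat-retrieve at pH 9, block in 5% BSA, and incubate at 1:300 overnight at 4°C. You should then see clear nuclear and faint cytoplasmic staining, with both cardiomyocytes and non-myocytes positive.

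Because laboratories don't all agree about T6709, run the clones on neighbouring sections before filling in the entry, with an injured heart to confirm that your T6709 works.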